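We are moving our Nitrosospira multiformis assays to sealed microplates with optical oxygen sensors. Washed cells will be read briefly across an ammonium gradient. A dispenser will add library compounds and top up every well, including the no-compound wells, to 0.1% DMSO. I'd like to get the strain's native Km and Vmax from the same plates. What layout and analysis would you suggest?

Every rate on those plates will come from solvent-exposed cells. In this species' respiration assays, that dose cuts apparent Km and Vmax by about a third without spoiling the fit. Labs report differing results, so test it on your plates. Have the dispenser skip one full ammonium gradient, reaching saturation, for each independent culture. Fit the gradients with and without DMSO, and calculate a confidence interval for each parameter's change. Score compounds against the topped-up wells, but take native kinetics from the skipped wells unless both intervals meet your preset tolerance.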